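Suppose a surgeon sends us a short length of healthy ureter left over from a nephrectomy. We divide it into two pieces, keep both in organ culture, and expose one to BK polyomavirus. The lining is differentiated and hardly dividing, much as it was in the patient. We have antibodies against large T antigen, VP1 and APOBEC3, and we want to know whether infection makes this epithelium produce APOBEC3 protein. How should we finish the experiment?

Fix both pieces at about day 21. You might want to stop once viral proteins appear, but even at day 14 they can be widespread with almost no APOBEC3. The response becomes visible late, when damaged, infected cells are pushed out of the surface. So find those cells, co-stain for VP1 and APOBEC3, and score their virus-negative neighbours separately against the mock piece, because the neighbours carry most of the signal. This timing rests on limited evidence, so check your sections for nuclear inclusions and extrusion before you believe a negative.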